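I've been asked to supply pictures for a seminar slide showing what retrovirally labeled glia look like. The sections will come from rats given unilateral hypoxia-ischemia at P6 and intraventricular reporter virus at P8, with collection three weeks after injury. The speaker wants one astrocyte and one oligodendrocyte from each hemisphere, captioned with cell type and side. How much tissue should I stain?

With this timing, the injured hemisphere will have fewer labeled cells. That would matter if I were comparing fate percentages or filling a large cell quota, and I would then measure the ratio between sides and consider extra sections. But this slide needs four example cells and makes no claim about abundance. Both labeled cell types are still present on the injured side, so an ordinary batch will do. I'll stain the usual number of sections for GFAP and GST-pi and photograph a clear example of each type per side.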